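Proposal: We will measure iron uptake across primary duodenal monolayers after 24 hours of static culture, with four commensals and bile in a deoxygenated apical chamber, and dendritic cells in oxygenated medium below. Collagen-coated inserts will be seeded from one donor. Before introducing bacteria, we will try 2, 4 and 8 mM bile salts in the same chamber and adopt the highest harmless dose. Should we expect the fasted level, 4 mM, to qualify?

Review: Many readers will fear that the epithelium will suffocate, but it has an oxygen supply from below. My concern is that tolerance will be judged in one environment and relied on in another. Living things in artificial conditions often give way to stresses that they ordinarily bear. Wheat that resists the fungal disease bunt outdoors can fail after artificial chilling and greenhouse growth, probably because of the prolonged cold, and breeders then discard useful genes.

Your sterile pilot is such a greenhouse. Expect 4 mM to cause extensive death and leakage there, persuading you to study iron uptake at an unnecessarily low dose.

In this hypoxic system, bile alone and commensals alone can each wreck a monolayer that stays intact when given both. Nobody knows why, and the evidence covers just one donor and consortium, so establish it for yours. Please include the bacteria and dendritic cells from the first pilot. Test 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, with and without inoculum. Compare live/dead staining and Lucifer Yellow permeability in the combined wells against hypoxic wells given neither addition. Adopt the passing dose nearest 4 mM, even if the bile-only and bacteria-only wells fail.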